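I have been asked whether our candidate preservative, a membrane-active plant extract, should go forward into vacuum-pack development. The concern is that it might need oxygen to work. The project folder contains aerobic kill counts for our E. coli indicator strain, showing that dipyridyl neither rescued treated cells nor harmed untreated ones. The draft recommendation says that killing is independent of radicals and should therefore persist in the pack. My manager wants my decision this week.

The packaging decision rests on dipyridyl having suppressed radicals, and nobody measured that. Combined with a membrane-active compound, it can push radical signal, DNA damage and killing upward even when its own control looks clean. Our flat result could conceivably be protection cancelled by harm. Evidence for the reversal is narrow, and dipyridyl does protect against some plant compounds, so I need to test this extract.

First, I will split at least three independent cultures between solvent and extract, each at 0, 250 and 500 µM dipyridyl.

Second, I will take colony-forming units (CFU) and hydroxyphenyl fluorescein (HPF) flow cytometry from every condition, with no-dye controls to catch background fluorescence. HPF is an imperfect radical probe, so I will read it alongside the counts.

Third, I will calculate log10(CFU without extract / CFU with extract) separately at each chelator dose.

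Fourth comes interpretation. If signal and killing fall together, radicals may contribute. If the signal reaches baseline and killing persists, they are probably not required. A steady or rising signal leaves the question open, and extra killing indicates an interaction with the chelator.

Fifth, even if I see protection, I will compare killing and HPF in air and anaerobically, without dipyridyl. This matters most for a vacuum pack. I need anaerobic starter cultures, oxygen-purged medium and an obligate aerobe that fails to grow under those conditions. Undiminished killing would justify pack trials, although radicals might still contribute in air. Much weaker killing would be a reason to pause.

For now, I will replace the draft with this: "Survival was unaffected by dipyridyl, but we have not confirmed that it suppressed radicals during treatment. Their role is unresolved, and the packaging decision should await the anaerobic counts."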